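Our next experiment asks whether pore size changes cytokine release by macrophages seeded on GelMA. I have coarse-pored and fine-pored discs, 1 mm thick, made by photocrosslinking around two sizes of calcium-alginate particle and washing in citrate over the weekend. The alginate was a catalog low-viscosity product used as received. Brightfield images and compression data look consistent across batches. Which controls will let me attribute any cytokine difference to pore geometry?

Your most important control shows that the alginate has left. Otherwise, the macrophages may be responding to different amounts of leftover polymer. Citrate liquefies the particles, yet catalog alginate, sometimes around 170 kDa, can remain within crosslinked GelMA after a weekend. Neither brightfield nor compression reliably reveals it.

1. Reduce the chains to around 16 kDa so they can diffuse out. Heat 20 mg/mL alginate in water at 80 °C for three days, covered and stirring, then dialyze against water at a 3.5 kDa cutoff and lyophilize.
2. Remake both disc types. Before adding cells, give them 48 hours in 55 mM sodium citrate in phosphate-buffered saline at 37 °C, and rinse thoroughly.
3. Because this has not worked uniformly across labs, image fluorescein-labeled pilots of both types before and after washing, alongside unheated alginate controls. Wash longer if the cores stay fluorescent.

Then run the cytokine assay, including identically washed solid GelMA, with and without added shortened alginate. That addition helps assess whether traces missed by imaging could matter.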